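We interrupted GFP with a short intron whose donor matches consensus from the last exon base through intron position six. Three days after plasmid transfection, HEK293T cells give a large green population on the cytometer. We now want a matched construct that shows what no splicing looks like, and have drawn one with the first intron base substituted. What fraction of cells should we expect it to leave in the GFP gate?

The substitution leaves both consensus flanks intact. Follow what that means from RNA to gate.

U1 pairs with bases on either side of the donor dinucleotide, so strong flanks probably sustain recognition despite one mismatch.

A cell scores positive when plasmid copies × output per copy × fraction productively spliced exceeds a threshold. With many copies, even inefficient splicing can suffice.

Percent positive therefore need not fall in proportion to splicing. Expect a substantial green population, possibly near the parent's, after changing either donor base, although the same change cripples natural genes.

Getting below the threshold takes a second hit, either in the other donor base or in a flank (the last exon base or intron positions three to six). For your control, change both donor bases. Transfect it beside the parent and the single mutant, each with a transfection marker, and confirm background signal under identical gates. Record intensity too, since crossing a threshold does not imply equal brightness.

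This mechanism is probable rather than proven, and the rule rests on one overexpressed intron, so let your own transfection decide.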